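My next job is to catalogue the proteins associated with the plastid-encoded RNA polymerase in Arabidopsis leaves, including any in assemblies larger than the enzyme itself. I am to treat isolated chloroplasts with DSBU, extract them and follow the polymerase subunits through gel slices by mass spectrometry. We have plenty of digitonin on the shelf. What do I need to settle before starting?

The detergent matters most. With DSBU added before solubilization, rather than afterward, digitonin yields shrink as the dose climbs. SDS, which I would ordinarily avoid, delivers more protein and cross-links at 2–9 MDa than gentler detergents, though that lead is unconfirmed enough to merit a digitonin lane alongside.

In SDS, this roughly 1 MDa polymerase runs at many times its accepted mass after cross-linking, so a high position won't prove extra partners. I will use 1 mM DSBU, extract with 1% SDS and record masses as apparent.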